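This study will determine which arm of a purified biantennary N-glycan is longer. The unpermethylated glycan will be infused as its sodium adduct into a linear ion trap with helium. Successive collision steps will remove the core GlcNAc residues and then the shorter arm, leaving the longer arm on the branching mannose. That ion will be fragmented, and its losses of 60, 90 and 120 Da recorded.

We will match each spectrum to a reference for its cleavage order. A 1→6 linkage normally gives these losses at about 5:3.5:1, but gives about 4:6:1 when the 3-arm is removed last. A leading 90 Da loss alone therefore establishes neither 1→3 nor a mixture. We will assign 1→3 only if that loss is at least five times each of the others. We will then restart from the intact glycan and remove the core last, expecting a longer 6-arm to shift to about 5:3.5:1. Because these ratios have limited support, we will verify them with a known standard.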